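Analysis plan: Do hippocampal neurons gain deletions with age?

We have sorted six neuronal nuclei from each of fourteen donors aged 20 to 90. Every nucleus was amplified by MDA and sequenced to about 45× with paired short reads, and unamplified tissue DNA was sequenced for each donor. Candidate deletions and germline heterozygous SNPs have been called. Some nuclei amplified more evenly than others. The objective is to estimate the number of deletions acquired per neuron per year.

The slope depends on recovering real deletions while rejecting MDA chimeras. Linkage to a nearby SNP separates them, but misaligned or wrongly clipped deletion reads can resemble reference. Insisting on flawless linkage would forfeit roughly a third of real events and understate the yearly gain. We will therefore allow one conflicting read and control errors cell by cell.

1. We will rescore reads against a consensus of each breakpoint's clipped sequence. Support requires over 70% identity, plus either clipping within 3 bp or an unclipped alignment that mismatches the reference. Flanking pairs also count if their inserts exceed the mean by over three standard deviations.
2. Candidates need two supporting reads, and the better-supported SNP allele defines the deletion haplotype. At every linked SNP, we will permit one non-supporting read on that haplotype and no supporting reads on the other.
3. We will reject candidates with over 40% inverted supporting pairs, or with internal heterozygous SNPs averaging over 10% minor allele fraction.
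4. Events present in bulk, or lacking informative bulk coverage, will be removed.
5. For each neuron, T(c) will be the number of candidates with c supporting reads divided by the number of positions with c phaseable reads. We will fit T(c) = k1 + E(c), where E(c) = k2·exp(−k3(c−2)), with nonnegative parameters. This assumes that real events are independent of depth while artifacts decay. Calls must reach the lowest threshold at which ΣE/ΣT, summed upward, is below 0.1. Neurons with failed fits or no decay will be excluded.
6. We will scale k1 to the genome and regress that burden on age, with donor as a random effect. Raw counts are unsuitable because only about a quarter of the genome can be phased.

Before the regression, we will compare recovery of phaseable germline heterozygous deletions with zero and one conflict allowed. Neurons offer no clone for confirmation, and resequencing their amplified DNA cannot exclude early chimeras. Evidence for this approach mostly concerns events under 100 bp, so kilobase calls will remain provisional, particularly with junction homology, and will be inspected for lost depth and heterozygosity.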